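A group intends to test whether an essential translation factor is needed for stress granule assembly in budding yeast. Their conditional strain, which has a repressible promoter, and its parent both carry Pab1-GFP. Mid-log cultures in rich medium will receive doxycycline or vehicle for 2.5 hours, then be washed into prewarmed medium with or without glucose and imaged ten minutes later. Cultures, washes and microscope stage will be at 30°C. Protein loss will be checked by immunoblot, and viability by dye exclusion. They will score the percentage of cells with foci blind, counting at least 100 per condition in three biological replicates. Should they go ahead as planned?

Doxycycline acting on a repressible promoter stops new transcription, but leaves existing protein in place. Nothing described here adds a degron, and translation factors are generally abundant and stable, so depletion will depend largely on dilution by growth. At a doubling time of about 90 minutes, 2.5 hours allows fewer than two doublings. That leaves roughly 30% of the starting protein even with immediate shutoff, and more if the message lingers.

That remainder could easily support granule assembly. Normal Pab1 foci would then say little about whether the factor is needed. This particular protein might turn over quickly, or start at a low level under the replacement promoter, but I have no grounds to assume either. Do they need to assume either, though? They are blotting for the protein, so they will know how much remains when they interpret the images. Normal foci beside a strong band would be inconclusive, while a loss of foci after even partial depletion would be informative. The first replicate will supply that evidence without a separate preliminary study.

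Could the pretreatment itself disturb assembly? That would deserve thought if the factor were being inactivated by heat, which is a stress in its own right. Here the cultures, washes and stage all stay at 30°C, and the parent given doxycycline will reveal any effect of the drug. The conditional strain in vehicle covers the promoter replacement, the glucose-containing wash covers handling, and dye exclusion shows whether cells lacking foci are simply dead.

The starved parent will establish how much assembly occurs by ten minutes, and blind scoring of at least 100 cells in three biological replicates is reasonable for detecting a substantial defect. They should go ahead as planned.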